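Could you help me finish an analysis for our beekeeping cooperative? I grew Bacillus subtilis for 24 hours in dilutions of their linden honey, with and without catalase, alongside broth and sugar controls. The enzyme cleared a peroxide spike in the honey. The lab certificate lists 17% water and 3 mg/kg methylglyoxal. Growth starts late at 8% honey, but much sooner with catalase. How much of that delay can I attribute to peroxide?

Ordinary subtraction will do. Catalase rescue can overstate peroxide in honeys rich in methylglyoxal, because the enzyme can weaken that compound's inhibition too. Your 3 mg/kg is negligible, so matched methylglyoxal controls are unnecessary.

Find when each well reaches 10% of the untreated maximum blank-corrected optical density. Subtract the time for broth with the same catalase treatment to get its delay, D. Leave out wells that never cross, reporting them as over 24 hours. At each concentration, the peroxide share is [D(honey) − D(honey + catalase)]/D(honey). Report it with your replicate error.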